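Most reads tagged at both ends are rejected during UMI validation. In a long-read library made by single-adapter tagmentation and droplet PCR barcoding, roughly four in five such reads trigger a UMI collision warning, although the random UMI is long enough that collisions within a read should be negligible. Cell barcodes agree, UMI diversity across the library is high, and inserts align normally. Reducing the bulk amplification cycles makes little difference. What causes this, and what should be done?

The likeliest cause is that molecules copy their own UMI during droplet PCR, so the validator is rejecting good reads. With a single adapter, the two ends of each strand are complementary. A strand tagged at its 5′ end probably folds into a panhandle, and its 3′ end then extends across its own UMI and barcode. Both ends now carry one tag, which the software calls a collision because it expects two independent UMIs. This happens before bulk amplification, explaining why fewer bulk cycles don't help.

To check, inspect about 100 rejected raw reads:

- If the UMIs sit at opposite ends as reverse complements, with one ordinary insert between them, self-copying fits. UMIs from different fragments in the same cell should almost never match.
- If the raw UMIs differ but the extracted ones match, the parser is probably reading one end twice. Restrict each search to its own end and normalize orientation afterward.

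For self-copying, you can rescue the existing data:

- Accept matching UMIs and treat them as one tag, using the two copies to correct each other's sequencing errors. Allow an edit distance that few UMI pairs shuffled within a cell would pass. If the check cannot be disabled, give the validator only one end.
- Keep reads with one tag or two clearly different UMIs too. The latter arise when a second primer tags the other end.
- Keep rejecting conflicting cell barcodes, and split or discard reads with internal adapters.
- Deduplicate by cell barcode and both Tn5 insertion sites, allowing a few bases of slack. Fresh primers can add new UMIs in successive droplet cycles, so UMI counts can overstate the number of original fragments.
- Avoid using the UMI pair to infer the original strand, even when the two differ.

After rerunning, compare rescued and previously accepted reads for insert length, mapping quality and enrichment over expected features. Unique fragments may rise less than read counts, since some rescued reads will be duplicates.

There is no need to remake the library for fragment counting. If you need true molecular or strand tags, attach them once before amplification, using asymmetric adapters, and amplify with primers outside the tags.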